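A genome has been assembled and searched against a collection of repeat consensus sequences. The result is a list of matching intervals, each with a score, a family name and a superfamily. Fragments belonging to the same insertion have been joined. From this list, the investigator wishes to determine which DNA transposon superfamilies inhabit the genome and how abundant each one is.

Two separate assignments produce every row. Sequence similarity assigns an interval to a family f, and the library assigns that family a label L(f). With n(f) insertions per family, the reported count for superfamily S is:

Raw(S) = sum of n(f) over families with L(f) = S.

The match score concerns only the first assignment. If L(f) is wrong, all n(f) insertions move together, including perfect matches. The error therefore neither averages out nor yields to stricter thresholds, and it can equal the whole total. Reclassifying against the same database may just repeat it.

It follows that we need independent evidence once per family. The transposase's catalytic DDE domain supplies it, whereas terminal repeats, duplication lengths and zinc fingers are only suggestive.

Retrieve each consensus and translate all six frames. Compare these with trusted transposases from diverse clades of S and from rival superfamilies, such as hAT and P when S is Mutator. Remove the tested entries from the references to avoid circularity. Next, profile-align candidates to a curated domain alignment and require agreement at the three catalytic residues and the conserved blocks around them. Resolve uncertain cases by maximum-likelihood phylogeny, excluding unalignable sequences, whose placement would be meaningless.

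Call the passing set V(S). Add families linked to its members by shared termini and target site duplications. Because the library may be incomplete, also search the assembly by tBLASTn with one transposase per clade, adding families that pass the same test. Then:

Confirmed(S) = sum of n(f) over families in V(S).

Report the remaining hits separately. An empty V(S) gives "none confirmed", with Raw(S) footnoted. It cannot establish absence, because domains decay. Verify sensitivity using divergent known elements withheld from the references, and revisit presences unique among related species.

The known problem concerns Mutator, notably Repbase's zebrafish entries. How often other labels fail is not established by that case, and must be checked in the library at hand.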